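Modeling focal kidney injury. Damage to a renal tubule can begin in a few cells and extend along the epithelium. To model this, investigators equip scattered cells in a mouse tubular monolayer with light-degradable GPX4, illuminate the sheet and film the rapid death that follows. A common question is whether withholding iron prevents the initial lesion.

The answer depends on where the chelator can go. Deferoxamine remains largely extracellular and may contain the lesion without saving its founding cells, even following hours of preincubation. To test those cells, supply membrane-permeable 2,2′-bipyridyl at 100 µM from before illumination until filming ends. Identify them in advance and compare their death with vehicle controls, tallying neighbors separately. Their rescue indicates that initiation probably requires iron. This distinction rests on little evidence, and reports conflict, so verify it in tubular cells by including a deferoxamine group.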